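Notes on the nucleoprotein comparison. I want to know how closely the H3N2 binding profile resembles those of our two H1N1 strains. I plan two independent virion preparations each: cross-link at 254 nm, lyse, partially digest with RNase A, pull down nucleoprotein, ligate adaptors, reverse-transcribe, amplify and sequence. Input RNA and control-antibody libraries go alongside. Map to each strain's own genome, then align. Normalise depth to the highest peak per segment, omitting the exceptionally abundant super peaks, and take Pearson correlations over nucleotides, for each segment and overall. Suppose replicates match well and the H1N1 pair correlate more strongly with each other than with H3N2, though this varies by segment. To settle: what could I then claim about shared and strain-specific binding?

Our read depth reflects RNA that cross-linked, survived digestion and was recovered with nucleoprotein. Could peak heights distort the comparison? Pearson correlation ignores uniform scaling, so depth and normalisation cannot change a per-segment value, although they can affect the pooled one. Relative heights still matter, but we have omitted the super peaks most likely to dominate. A lower correlation can therefore mean either different sites or different strengths at shared sites.

Now suppose binding were uniform. Cross-linking, RNase A and ligation have sequence preferences, so related genomes could still give similar profiles. These preferences act mostly over a few bases and are less likely to create broad, strong peaks. Our input and control-antibody libraries test much of this, though not cross-linking preference itself. We should be most cautious with HA and NA, where divergence also weakens alignment.

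Provided the peaks stand above those controls, we can claim reproducible nucleoprotein association profiles that are more alike between these H1N1 strains than with this H3N2, to a degree that varies by segment. To name shared or strain-specific regions, we compare replicated, input-enriched peaks at aligned positions, reporting super peaks separately. We cannot call a trough protein-free or generalise from three strains to whole subtypes.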